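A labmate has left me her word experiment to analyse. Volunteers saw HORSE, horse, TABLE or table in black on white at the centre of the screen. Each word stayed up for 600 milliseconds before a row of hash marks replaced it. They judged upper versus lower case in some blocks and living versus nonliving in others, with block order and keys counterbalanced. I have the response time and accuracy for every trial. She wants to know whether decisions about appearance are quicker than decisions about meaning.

The words were on screen for 600 milliseconds, at full contrast, before the hash marks arrived. That is ample time to read a short, familiar word at fixation. The mask ends the display, but it does not make any word invisible.

I stopped to check because two judgements that divide a few masked items differently can be an unfair comparison. Near threshold, the mask might hide lowercase words better than capitals. An apparently empty trial would then suggest "lower case" while offering no clue about meaning. In that design I would need present/absent detection measured and matched for every item.

That advantage depends on trials where the word goes unseen. Here the probability of seeing is essentially one for all four items, so there is no visibility gap to exploit. Identical settings are appropriate, and I can do the ordinary analysis without a detection pilot.

1. I will remove practice trials and apply the same rule for anticipations and very late responses to both tasks, fixing that rule before I look at the difference.
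2. I will tabulate errors by person and task as routine quality control.
3. I will calculate each person's mean correct response time for each task, weighting the four items equally.
4. I will subtract the case time from the meaning time for each person, plot those differences, and report their mean with a 95% confidence interval and a paired t test.
5. I will set the error rates beside the times, in case the quicker task was simply done less carefully, and check that block order does not change the picture.

If the case decisions are faster without being less accurate, I will report that as a real difference between these tasks. The conclusion will apply to these particular words, since two nouns cannot stand for the whole vocabulary.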